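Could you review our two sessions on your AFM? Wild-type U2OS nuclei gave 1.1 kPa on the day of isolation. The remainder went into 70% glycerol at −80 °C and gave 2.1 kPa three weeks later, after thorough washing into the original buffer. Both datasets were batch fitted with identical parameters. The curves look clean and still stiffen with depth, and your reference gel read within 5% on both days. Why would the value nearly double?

My best bet is that storage shrank the nuclei. After freezing in 70% glycerol, they can stay roughly a quarter narrower even back in their original buffer. The same chromatin packed that much tighter could be about twice as stiff, while still giving clean curves that stiffen with depth. The stable gel makes calibration an unlikely cause.

- Compare nuclear heights and diameters between sessions, since U2OS may shrink by a different amount. Smaller stored nuclei would support compaction, or selective loss of larger ones.
- Identical fit settings miss changes in size and shape, and the substrate can inflate the modulus of flatter nuclei. Refit both sets to about 10% of each nucleus's height, using its own radius and adhesive contact area and checking contact points. Then plot modulus against size. Real stiffening will survive the refit.
- To confirm, split a fresh prep into untreated, glycerol-exposed but unfrozen, and frozen portions, and measure at least 20 nuclei each. Match washes and buffer, especially magnesium.

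For now, use 1.1 kPa as your fresh value and don't pool the sessions. Measure on isolation day, or store every comparison group identically.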